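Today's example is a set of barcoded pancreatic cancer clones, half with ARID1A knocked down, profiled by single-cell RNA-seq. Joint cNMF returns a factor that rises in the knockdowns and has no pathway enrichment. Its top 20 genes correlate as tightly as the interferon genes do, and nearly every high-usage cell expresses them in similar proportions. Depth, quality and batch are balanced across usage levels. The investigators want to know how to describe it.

Throwing this factor away because the database returned nothing would cost us a perfectly good expression program. Pathway collections are incomplete, and genes can work together without anyone having catalogued them.

Now, some unannotated factors do need special handling. After a chromatin regulator is lost, individual cells may switch on different scattered genes, and NMF may bundle those unlike cells together. The warning is missing enrichment combined with weak coexpression, even at high usage. There you would compare cell similarity and clone dispersion against factors from shuffled data, then look for independent evidence of variability.

But look at what we were told. These genes correlate as tightly as the interferon genes, and the cells express them in similar proportions. Our cells share a profile, so that explanation is already excluded. We can annotate in the ordinary way.

First, normalize usages to sum to one in each cell, and rank the genes by their scores for this factor.

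Second, read about the leading genes. Look for a common regulator or lineage, and check their chromosomal positions, since a block of neighbors could reflect a copy-number change.

Third, take the median usage in each clone and compare knockdown clones with controls, for example with a rank-sum test. Clones are our units because cells from one founder are related. Show the size of the difference and plot every clone.

Fourth, score the same genes in an independent knockdown. For a coherent program, recovering the same genes together is a sensible standard of replication.

Finally, name the factor after its leading genes, and report it as a coexpressed program of unknown function associated with ARID1A knockdown. You may describe its high-usage cells as sharing an expression state. Finding out what that state does will take a functional experiment.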